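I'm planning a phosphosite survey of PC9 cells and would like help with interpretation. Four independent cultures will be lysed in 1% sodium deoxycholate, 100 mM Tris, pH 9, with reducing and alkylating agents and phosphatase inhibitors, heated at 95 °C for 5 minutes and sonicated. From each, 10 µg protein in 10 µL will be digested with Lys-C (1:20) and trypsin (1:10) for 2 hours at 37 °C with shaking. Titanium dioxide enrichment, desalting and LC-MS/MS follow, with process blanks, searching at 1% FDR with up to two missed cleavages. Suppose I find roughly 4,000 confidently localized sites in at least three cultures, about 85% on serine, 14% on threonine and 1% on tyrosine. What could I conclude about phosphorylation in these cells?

Let's start with what a tryptic workflow relies on: unfolded, soluble protein with accessible lysines and arginines. A heated, reduced, sonicated human cell lysate supplies that, and both enzymes tolerate 1% deoxycholate at this mildly alkaline pH.

Could two hours be too short? We have about 1 mg/mL substrate and generous amounts of two proteases, which largely compensates for the shorter incubation. Nearby phosphates do slow some cleavages, but allowing two missed cleavages recovers most such peptides. Digestion would have to be poor enough to push many beyond that allowance to reshape the survey, which is unlikely here. We can check the missed-cleavage distribution in the same data, and a longer peptide still identifies a real site.

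Next, we might wonder about only 1% phosphotyrosine in a line driven by mutant EGFR. Titanium dioxide enrichment mostly samples abundant phosphopeptides, and serine and threonine sites dominate even when a tyrosine kinase is very active. Roughly 40 tyrosine sites is therefore unsurprising at this depth.

Assuming clean blanks, we can conclude that PC9 cells under these conditions carry about 4,000 reproducibly detectable, localized phosphosites, with a residue distribution typical of mammalian cells. The percentages describe the sites we detected, and do not measure occupancy or kinase activity. Undetected sites may still be phosphorylated, and the low tyrosine share does not imply weak EGFR signalling. The digest can stay as planned, while examining that pathway would call for phosphotyrosine enrichment and an inhibitor comparison.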